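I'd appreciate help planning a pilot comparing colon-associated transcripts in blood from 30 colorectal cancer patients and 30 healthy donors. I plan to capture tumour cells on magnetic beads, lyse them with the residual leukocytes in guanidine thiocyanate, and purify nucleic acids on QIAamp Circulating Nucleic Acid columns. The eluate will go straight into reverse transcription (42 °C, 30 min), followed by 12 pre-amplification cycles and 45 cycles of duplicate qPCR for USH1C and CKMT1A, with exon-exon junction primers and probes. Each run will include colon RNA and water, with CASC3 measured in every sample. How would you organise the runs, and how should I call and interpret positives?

The fluorescence reports any template that the primers and probe recognise, so the useful question is what a sample without tumour cells would give. It would still contain leukocyte DNA and RNA, both of which these columns recover.

Genomic DNA is present because there is no DNase step, at roughly 6 ng per thousand leukocytes. However, introns interrupt the sequences that junction-spanning oligonucleotides recognise, and extra cycles do not remove that discrimination. A false signal would require an intronless copy or substantial mispriming. This is unlikely with properly designed assays, and a sequence check plus a few no-RT samples carried through pre-amplification is enough to confirm it.

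Low-level transcription in leukocytes is a more plausible background, since 12 plus 45 cycles can detect a few molecules. The healthy donors measure this directly, provided leukocyte carryover is similar between groups. CASC3 will mainly reflect those leukocytes, so it checks carryover, RNA recovery and amplification, but does not establish tumour cell capture.

The plan is sound as a pilot. Process blood at matched volumes and delays, with equal numbers of patients and donors in every batch, such as six batches of five each. Carry water and dilute colon RNA through the whole amplification procedure, and keep pre-amplified material away from reaction setup. Accept runs with blank water and consistent colon RNA values, and treat samples with failed or markedly late CASC3 as unevaluable.

Call a marker positive when both wells give proper curves within about one cycle and cross a cutoff fixed from colon RNA dilutions. Repeat discordant results, ideally from the eluate, since duplicate wells share one pre-amplification. If donors show background, compare levels and treat any cutoff derived from them as provisional. Report each marker and the either-marker rate by group. An excess in patients would indicate colon-associated RNA in the captured fraction, consistent with circulating tumour cells, without establishing their number or malignancy.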